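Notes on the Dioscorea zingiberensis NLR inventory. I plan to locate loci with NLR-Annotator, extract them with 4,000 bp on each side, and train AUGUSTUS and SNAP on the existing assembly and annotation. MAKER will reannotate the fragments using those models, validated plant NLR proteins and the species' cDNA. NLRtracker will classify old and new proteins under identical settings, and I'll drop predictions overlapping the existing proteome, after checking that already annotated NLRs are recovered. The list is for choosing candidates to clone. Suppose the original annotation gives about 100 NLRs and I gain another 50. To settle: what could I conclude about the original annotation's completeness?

The obvious reading is that the original annotation held about 100 of 150 detectable NLR candidates and missed roughly a third. That is plausible, because NLRs sit in repetitive clusters, can be masked as repeats, and are often too weakly expressed to give good transcript evidence. Identical NLRtracker settings and removal of overlaps mean that the gain cannot come from looser classification or recounting existing models.

Could the extra 50 be pseudogenes that MAKER has patched into convincing genes? Some probably are, since a predictor can skip a stop codon or frameshift by inventing a short intron. But the NLR sequence has to be in the assembly to be modelled, and nearly all 50 would have to be dead for the original list to be essentially complete. That is unlikely given how easily intact NLRs are missed. Even if half were dead, and the original 100 all sound, the annotation would still lack 25 of 125, or a fifth. For a cloning list, a bad model costs a discarded candidate, whereas an omitted gene never gets tested. I'll rank candidates by complete domains, intact reading frames and cDNA support, without rejecting any just for lacking transcripts.

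The reading holds. The original annotation is substantially incomplete as a source of NLR candidates, containing about two thirds of those I can detect, and I should choose from the combined list of about 150 predicted genes.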